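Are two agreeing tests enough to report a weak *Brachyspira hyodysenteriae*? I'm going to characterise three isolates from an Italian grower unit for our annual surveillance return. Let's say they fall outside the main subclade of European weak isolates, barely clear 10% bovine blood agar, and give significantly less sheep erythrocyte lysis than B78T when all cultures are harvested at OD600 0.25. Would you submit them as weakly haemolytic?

Retest all three at OD600 0.55 ± 0.05 before submitting, with B78T and a known weak isolate grown to the same density. An isolate with just the profile you describe can match B78T in the denser culture. Neither the plate nor the 0.25 supernatant shows whether yours will, so their agreement doesn't answer the question. How often this happens is unsettled, but it does occur outside that subclade, and a weak subclade member would make a useful comparator.

Take a 0.25 ± 0.05 harvest in the same run. Put both sets of supernatants on sheep erythrocytes with fresh broth and 2% Triton-X controls, measure at 450 nm, and test against B78T within each density.

Should any reach the reference, compare twofold dilutions of its supernatant and B78T's to see whether the assay has simply topped out. If they still agree where only some of the cells lyse, I would submit that isolate as weak/strong with both readings, choosing strong if the form allows only two categories. Submit those that stay below B78T, or drop below it on dilution, as weak.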